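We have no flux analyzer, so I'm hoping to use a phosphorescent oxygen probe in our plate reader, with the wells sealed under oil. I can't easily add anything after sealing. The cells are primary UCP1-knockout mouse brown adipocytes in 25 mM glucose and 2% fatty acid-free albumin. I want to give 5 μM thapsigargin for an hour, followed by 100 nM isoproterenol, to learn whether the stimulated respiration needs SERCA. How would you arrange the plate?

Each well's oxygen slope sums everything its cells are doing, including any reaction to the inhibitor. In your conditions, thapsigargin speeds resting respiration but doesn't lower the isoproterenol peak. Subtracting drug-only wells from drug-plus-agonist wells will therefore suggest inhibition simply because you subtract more.

Ideally you would inject mid-run and capture all three levels in one well. With oil, approximate that using matched wells: vehicle alone, thapsigargin alone, and each with isoproterenol added just before sealing. Take the thapsigargin-plus-isoproterenol rate and subtract the vehicle-only rate, which stands in for your pre-drug baseline. Then redo the calculation with the thapsigargin-only rate as baseline. Compare both with the vehicle response, and include FCCP wells to see whether stimulation has hit the ceiling.

Neither figure reveals whether the drug might be replacing SERCA-dependent respiration with something else. Add a 72-hour SERCA2 knockdown and, separately, one hour of 20 μM BAPTA-AM, making sure that expression drops and calcium is buffered. Show both calculations, and if neither treatment removes much of the response, look beyond SERCA for its main driver.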